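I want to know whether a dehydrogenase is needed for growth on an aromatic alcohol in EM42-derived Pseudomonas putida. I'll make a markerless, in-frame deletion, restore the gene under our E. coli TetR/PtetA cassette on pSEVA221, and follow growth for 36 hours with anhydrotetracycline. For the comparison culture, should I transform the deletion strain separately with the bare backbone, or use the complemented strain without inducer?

The usual concern is disrupting downstream genes, which your in-frame deletion is designed to avoid.

What separates your options is that one removes a function and the other only suppresses it. Suppressed functions often persist enough to do the job. Protein engineers meet this when a binding motif, mutated to be dead, still blocks the protein it is fused to, probably because the tether keeps it nearby. Your uninduced strain might similarly retain enzyme and grow well, persuading you that the gene isn't needed.

Use the bare backbone. Even at low copy, this cassette can be about as active without inducer as with it in your strain, whatever it does in E. coli. That is unexplained, and other labs' Tet constructs vary widely, with some working well. Before using yours as a switch, put GFP in it and compare zero with 0.5 µM inducer by cytometry over two hours in both hosts. Subtract the empty-vector median from each. Bright cells with a ratio near one mean that you should treat it as constitutive.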